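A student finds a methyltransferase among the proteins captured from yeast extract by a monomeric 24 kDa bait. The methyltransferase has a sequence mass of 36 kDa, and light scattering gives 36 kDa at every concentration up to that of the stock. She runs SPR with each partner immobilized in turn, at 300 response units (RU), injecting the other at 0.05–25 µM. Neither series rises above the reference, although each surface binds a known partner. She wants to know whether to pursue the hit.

**Question 1. When can two blank orientations conceal a real interaction, and could that be happening here?**

They can conceal one when the candidate is a noncovalent homo-oligomer and the bait recognizes a surface between its subunits. Free subunits in an extract can be captured, while the concentrated pure protein is assembled and hides the site in either orientation. For such a dimer, one would split the immobilized protein with a brief acid pulse, confirm that its signal halves, and inject bait again. Here, however, the measured mass equals the mass of one chain, even in the stock. The student has already tested the monomer. Acid would have no partner subunit to remove and could damage the protein.

**Question 2. How should she judge whether the negative result is reliable?**

She should make the ordinary checks. First, she calculates the saturation response for one site as immobilized response × analyte mass / immobilized protein mass. This gives 300 × 24/36 = 200 RU with the enzyme on the chip and 300 × 36/24 = 450 RU with the bait on the chip. Even a modest fraction of either would be visible. Second, she inspects the raw reference traces and buffer blanks, since heavy sticking to the reference could cancel a real signal. Third, she compares the known partners' responses with their own predicted maxima to estimate how much of each surface is active. Finally, she confirms that the running buffer reasonably matches the pull-down conditions.

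**Question 3. What should she decide if those checks pass?**

She should record that no direct binding was detected up to 25 µM under these conditions, drop the candidate from her list of direct partners, and move on. The enzyme may have reached the beads through another protein or as background, although the SPR data do not establish why it was captured.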